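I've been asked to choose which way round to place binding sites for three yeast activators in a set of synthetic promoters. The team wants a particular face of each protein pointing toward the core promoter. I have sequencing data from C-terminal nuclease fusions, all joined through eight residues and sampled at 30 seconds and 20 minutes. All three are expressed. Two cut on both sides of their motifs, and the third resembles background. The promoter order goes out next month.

The usual reading would be that two activators face either way and the third doesn't bind, but that confuses the nuclease's reach with the protein's behavior. A floppy tail could let an oriented protein cut both flanks. A terminus held far from DNA could leave eight residues too short to cut anything. I can't order promoters on that basis.

I'll rebuild with roughly 33 hydrophilic residues, including 3×FLAG, between activator and nuclease. For direction, I'll tag whichever end lies closest to DNA, trying the N-termini of the symmetric pair. Support for swapping ends is thin, so I'll run both versions.

My calls will come from 30-second digests. I'll scale by genome size over mapped fragments, subtract similarly scaled free nuclear nuclease, check enrichment at known sites, and compare flanks at strand-aligned motifs with p < 0.001. Poor-motif peaks appearing only at 20 minutes won't supply promoter parts without independent validation.

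Wherever direction remains unresolved, we'll order both orientations.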